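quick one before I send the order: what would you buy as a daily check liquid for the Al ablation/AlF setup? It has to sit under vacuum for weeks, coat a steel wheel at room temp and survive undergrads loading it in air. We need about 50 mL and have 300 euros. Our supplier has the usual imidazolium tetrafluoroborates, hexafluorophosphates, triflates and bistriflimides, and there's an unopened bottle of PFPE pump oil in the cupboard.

Buy 1-butyl-3-methylimidazolium bistriflimide, 99% grade with low halide content. It has negligible vapor pressure, coats steel well, resists hydrolysis and gives up absorbed water under vacuum. Your 50 mL is about 72 g, so order 100 g. That may well fit within 300 euros, but check the quote with VAT and shipping.

The 1-ethyl-3-methyl version is just as good if cheaper, though it's a little runnier. If both are over budget, get another quote or buy less if your bath allows. Triflate is a poor substitute because, despite its similar CF₃ group, it gives only about a tenth of the AlF signal, making a daily check slow and noisy. Skip the tetrafluoroborates and hexafluorophosphates, which can hydrolyze and release HF with repeated handling in damp air.

I'd leave the PFPE in the cupboard. It would survive the vacuum and the students, but it creeps, is hard to remove with ordinary solvents and could leave a fluorine-rich film on later samples. It makes sense mainly if you're studying PFPEs or can give it a dedicated wheel and bath.

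When the bottle arrives, set aside 10 mL as a sealed reference, so you can tell contamination from instrument drift. Dry the working portion overnight under vacuum at about 60 °C, and pump down slowly after loading because it can bubble and spit. Have the students wear gloves and keep it away from silicone grease, since traces can cover the surface and suppress the signal.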